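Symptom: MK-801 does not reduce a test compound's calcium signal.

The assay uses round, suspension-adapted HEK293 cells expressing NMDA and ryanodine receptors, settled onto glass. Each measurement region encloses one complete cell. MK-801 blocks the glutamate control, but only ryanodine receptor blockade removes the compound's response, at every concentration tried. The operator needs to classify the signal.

Most people would first take the blockers at face value and call the signal store-dependent. Here that is correct. This reading becomes unsafe in branched neurons, where regions drawn on somata leave out dendrites that may carry NMDA receptor influx. These cells are round and measured whole, so no compartment has been omitted.

Keep the existing regions, express background-corrected changes relative to baseline, and subtract the matched compound-free controls. The glutamate control shows that MK-801 works. Record the rise as dependent on ryanodine-sensitive stores, with no detectable NMDA receptor component.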